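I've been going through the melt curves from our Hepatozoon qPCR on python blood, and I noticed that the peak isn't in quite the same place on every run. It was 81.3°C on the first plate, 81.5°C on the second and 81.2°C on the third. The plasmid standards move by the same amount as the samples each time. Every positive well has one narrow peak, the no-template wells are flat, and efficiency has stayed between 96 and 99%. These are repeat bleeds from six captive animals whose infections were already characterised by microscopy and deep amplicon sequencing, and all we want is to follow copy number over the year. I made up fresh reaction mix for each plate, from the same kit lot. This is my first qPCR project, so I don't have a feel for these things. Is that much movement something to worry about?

No, that is normal. A spread of 0.3°C between plates is expected from small differences in reaction mix and instrument temperature. Your plasmid standards move by the same amount as the samples, which shows that the shift belongs to the run. With single narrow peaks, flat no-template wells and 96 to 99% efficiency, the assay is behaving well.

The shift won't affect your copy numbers either, because those come from the amplification curves, which are recorded before the melt begins. There is no need to repeat any plates.

For the rest of the year, a few habits will keep your results comparable.

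1. Judge each melt peak against the standards on its own plate. Within about 0.5°C is a reasonable working rule.

2. Freeze the plasmid as concentrated single-use aliquots and dilute it fresh in low-binding tubes, because dilute standards lose copies in storage.

3. Include an aliquot of the same positive python DNA on every plate, so you can see how much copy number varies between runs.

4. Keep the blood volume, extraction method and threshold setting consistent, and always report in the same units, such as copies per microlitre of blood.

When you plot each animal's results, treat changes of less than about twofold cautiously unless they persist over successive bleeds.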